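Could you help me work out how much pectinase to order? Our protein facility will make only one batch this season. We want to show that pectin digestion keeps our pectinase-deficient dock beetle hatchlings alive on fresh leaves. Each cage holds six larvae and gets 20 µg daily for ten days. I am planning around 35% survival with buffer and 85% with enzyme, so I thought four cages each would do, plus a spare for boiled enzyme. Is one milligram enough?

You will probably need at least 6 mg. Your larvae can barely reach the protein inside leaf cells, so even boiled enzyme may feed them enough for partial rescue. Demonstrating catalysis means beating that group, across a smaller gap.

Run full groups for buffer, active enzyme, boiled enzyme and mass-matched albumin, plus galacturonic acid to test the product, all with one wetting agent. Provisionally put both protein controls at 60% survival.

For survival proportions p₁ and p₂, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² for 80% power at two-sided α = 0.05. Resolving both gaps takes 59 larvae per group. Assuming a within-cage correlation of 0.1, multiply by 1 + 5 × 0.1, giving 15 cages. Two groups consume pectinase, so you need 2 × 15 × 10 × 20 µg, or 6 mg, plus extra for activity checks.

The midpoint rests on limited evidence, and controls at 50% would raise the order to about 17 mg. Pilot albumin against buffer before ordering. Finally, estimate catalysis from active versus boiled enzyme in a Cox model clustered by cage.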